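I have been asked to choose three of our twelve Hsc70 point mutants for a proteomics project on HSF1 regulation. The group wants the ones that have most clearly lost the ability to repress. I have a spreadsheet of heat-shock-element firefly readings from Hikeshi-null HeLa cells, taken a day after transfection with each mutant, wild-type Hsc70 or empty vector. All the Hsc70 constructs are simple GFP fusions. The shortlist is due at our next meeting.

Normally I would call the brightest wells the worst repressors, but that assumes these proteins reach HSF1. Without Hikeshi they stay mostly cytoplasmic, even when abundant, and wild-type Hsc70 itself can increase the light. It may do so by prolonging the life of firefly luciferase, although that explanation is untested. My brightest mutants could therefore be perfectly good chaperones, and we would spend the proteomics budget on the wrong three.

I need new measurements before ranking anything. I will add a classical nuclear localization signal to wild type and all twelve mutants, confirm nuclear GFP, and titrate them to comparable expression. Untargeted and export-tagged wild type will be my compartment controls.

For each dose, I will calculate R as reporter light divided by light from the same luciferase expressed constitutively in parallel wells. Repression is then 1 − R(construct)/R(empty vector).

Provided nuclear wild type lowers both light and HSPA1A and DNAJB1 transcripts, I will shortlist the three mutants that reach the nucleus but reduce these readouts least.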